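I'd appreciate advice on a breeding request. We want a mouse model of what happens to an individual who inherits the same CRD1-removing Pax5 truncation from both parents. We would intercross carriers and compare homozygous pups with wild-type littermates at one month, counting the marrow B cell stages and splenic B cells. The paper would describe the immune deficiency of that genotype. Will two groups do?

Two groups will do. Homozygous loss of CRD1 raises Pax5 about two- to threefold in mouse pro-B cells, which complicates matters when the aim is to isolate what the domain contributes. For that purpose you would also examine the deletion over a null.

Your aim is to model the homozygous condition itself, so any rise in protein belongs to the phenotype you want to describe. Intercross the carriers, analyse littermates together, identify pro-B cells without relying on CD19, and report the differences from wild type as the consequences of that genotype.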